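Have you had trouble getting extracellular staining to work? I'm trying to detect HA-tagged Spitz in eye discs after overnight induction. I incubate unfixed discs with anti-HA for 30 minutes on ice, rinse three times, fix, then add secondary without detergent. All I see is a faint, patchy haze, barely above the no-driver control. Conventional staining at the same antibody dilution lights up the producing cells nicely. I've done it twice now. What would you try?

I'd raise the primary concentration first. Extracellular staining is often faint because the surface pool is small and binding is slow on ice, so protocols typically use about three times the conventional concentration. Try three and ten times yours for 60 minutes in cold Schneider's medium, with a no-driver control for each. Keep the dish in ice water to prevent uptake.

The next suspect is losing signal during the rinses. Keep them ice cold and finish all three within a minute or two, then fix immediately in cold 4% formaldehyde, giving it 10 minutes on ice and 15 at room temperature. Poor access could also explain the patchiness, since the apical surface faces a closed lumen under the peripodial membrane. Clear away surrounding tissue and nick that membrane in a few discs. If staining is strongest near the nick, access is limiting. You can also use detergent after fixation to help the secondary in, because the live primary step provides the surface selectivity.

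There may also be very little HA outside. Full-length Spitz stays in the ER without Star and needs Rhomboid for cleavage, so bright conventional staining can be almost entirely intracellular. Check your construct map before repeating anything: the tag must be in the extracellular portion, after the signal peptide. A C-terminal tag on the full-length protein is cytoplasmic and won't be detected this way.

To separate these possibilities in one run, stain some wing discs for extracellular Wingless alongside your titration, using 4D4 supernatant at about 1:3. If that fails too, work on the handling. If it works and HA stays blank, coexpress Star and Rhomboid or use a tagged secreted Spitz. Failing that, conventional staining of HA puncta outside a marked producing domain gives you an indirect measure of spread.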